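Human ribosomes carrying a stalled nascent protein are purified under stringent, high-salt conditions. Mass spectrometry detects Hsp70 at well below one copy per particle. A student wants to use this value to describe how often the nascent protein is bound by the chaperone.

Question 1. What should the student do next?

Locate Hsp70 by crosslinking mass spectrometry, compare its occupancy across chain lengths, and measure 40S proteins relative to 60S proteins.

Question 2. Why not simply call the value an underestimate?

Washing can also add sites. Losing the 40S uncovers ribosomal segments that Hsp70 may bind, potentially explaining the whole signal.

Question 3. What would constant occupancy and exclusively ribosomal contacts mean?

Provided the chain crosslinks elsewhere, they indicate probable background. The mechanism remains an inference from limited evidence, and engagement in cells stays open until tested more gently.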